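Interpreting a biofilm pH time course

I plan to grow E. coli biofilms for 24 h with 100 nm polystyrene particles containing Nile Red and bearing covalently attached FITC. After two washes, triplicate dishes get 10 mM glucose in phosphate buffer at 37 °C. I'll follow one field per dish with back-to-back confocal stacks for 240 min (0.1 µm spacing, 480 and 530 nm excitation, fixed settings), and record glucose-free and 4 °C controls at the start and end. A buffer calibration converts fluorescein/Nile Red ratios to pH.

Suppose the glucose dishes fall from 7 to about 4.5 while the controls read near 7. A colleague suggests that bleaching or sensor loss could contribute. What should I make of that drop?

You couldn't read that drop as a fall to pH 4.5, because bleaching could produce much or all of it.

Back-to-back stacks at 0.1 µm spacing expose one field to thousands of scans over four hours. Fluorescein bleaches readily, usually faster than Nile Red sheltered inside polystyrene, so the ratio falls just as it would with acid. Your controls are imaged only twice, so they would read near 7 either way. Glucose fermentation may cause real acidification, but here glucose and light dose change together. Fluorescein also responds weakly near pH 4.5, where a small signal loss becomes a large pH error.

Sensor loss matters much less. Losing whole particles removes both dyes, the FITC is covalently attached, and Nile Red leakage would raise the apparent pH.

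At 240 minutes, image a previously unexposed field in each glucose dish. If it reads near 7, the drop came from imaging. For the time course, take stacks at roughly 1 µm spacing every 15 to 30 minutes at low power, and image the controls on the same schedule.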